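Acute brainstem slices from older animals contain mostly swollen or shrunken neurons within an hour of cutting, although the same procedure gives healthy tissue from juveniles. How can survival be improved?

Your best bet is cold transcardial perfusion followed by NMDG protective recovery. Older tissue tolerates hypoxia and sodium loading poorly, and heavy brainstem myelination adds cutting damage. I would make these changes, in order of priority:

1. Limit sodium entry, which drives swelling. Cut in a solution containing, in mM, 92 NMDG, 2.5 KCl, 1.25 sodium phosphate, 30 sodium bicarbonate, 20 HEPES, 25 glucose, 2 thiourea, 5 sodium ascorbate, 3 sodium pyruvate, 0.5 calcium chloride and 10 magnesium sulphate. Make it fresh, titrate to pH 7.3 to 7.4 with HCl, and check that it is 300 to 310 mOsm.

2. Shorten warm ischaemia. Under deep anaesthesia, perfuse with this solution, chilled and carbogenated, using about 25 ml for a mouse. Remove the brain within a minute or two, cutting the cranial nerves so that they do not stretch the brainstem.

3. Control recovery closely. Give slices 10 to 12 minutes in the NMDG solution at 32 to 34°C, using a timer because overexposure is harmful. Then rest them for an hour at room temperature in the same recipe with NaCl replacing NMDG and 2 mM each of calcium and magnesium.

4. Reduce mechanical damage. Peel off the meninges, support the block with agarose, and cut at 200 to 250 µm with a new blade advancing at 0.03 to 0.06 mm/s. Minimise vertical blade vibration if your slicer allows it.

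To locate any remaining problem, inspect slices immediately and after an hour. A dead surface with healthy cells beneath suggests cutting damage, early damage throughout suggests ischaemia, and delayed deterioration implicates recovery or holding.

If survival stays poor, try cutting at about 34°C, which works well for some adult brainstem preparations. Sucrose or glycerol substitution is another established option, particularly for large motoneurons.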